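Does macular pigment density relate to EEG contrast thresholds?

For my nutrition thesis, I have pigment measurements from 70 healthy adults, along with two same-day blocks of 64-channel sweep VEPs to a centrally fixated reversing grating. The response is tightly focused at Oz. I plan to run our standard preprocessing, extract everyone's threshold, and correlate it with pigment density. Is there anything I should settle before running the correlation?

Best answer: Settle the reference, because unreliable thresholds pull correlations toward zero. Standard pipelines often use the whole-head average, which removes little of the background common to posterior electrodes. For your focal response, an approximate Laplacian can shed enough of that noise to outweigh the lost signal.

Mend any bad channels, then compute:

new channel = channel − mean(Oz, O1, O2, POz, Iz).

Average waveforms within each contrast step. Convert the reversal-frequency amplitude to z by subtracting the mean of flanking bins and dividing by their SD, omitting the immediate neighbors. Use each participant's best single electrode, judged by mean z across the high-contrast half. Descending in contrast, take the final nonsignificant step preceded by at least three out of four with z > 2.33.

Before looking at pigment, compare this with average referencing on z-scores, lost estimates and between-block ICC(3,1), since support for the improvement is still limited. Then correlate each person's mean threshold with pigment density. Describe the result as concerning EEG thresholds, which can be repeatable yet track perception poorly.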